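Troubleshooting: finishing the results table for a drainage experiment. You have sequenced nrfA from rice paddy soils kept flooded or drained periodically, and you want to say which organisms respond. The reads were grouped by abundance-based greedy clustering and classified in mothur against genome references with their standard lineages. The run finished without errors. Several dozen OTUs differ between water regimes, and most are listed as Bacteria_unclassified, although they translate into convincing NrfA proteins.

The telling detail is that nrfA references carry only organismal lineages. This gene's clades cross phylum boundaries, so even close matches can split the bootstrap vote. Determine each reference copy's clade from a protein tree, add it to every rank (`CladeX_Bacteria;CladeX_Phylum;` and onward), and reclassify. Support can then build for a clade despite an uncertain phylum. Report both the clade and the deepest supported taxon. More names do not guarantee correct names, so check held-out references. Also recluster with OptiClust at 97%, because greedy OTUs can blur identities and drainage effects.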